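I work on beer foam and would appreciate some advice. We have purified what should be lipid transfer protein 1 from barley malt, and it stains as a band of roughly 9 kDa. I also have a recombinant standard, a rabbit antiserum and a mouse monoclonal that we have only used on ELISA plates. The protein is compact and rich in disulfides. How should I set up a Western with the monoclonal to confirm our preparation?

Most people would leave out reductant to protect the epitope, then trust the blot once the standard appeared. That risks a false negative, because natural and recombinant proteins can need different treatment. Monoclonal 1C4 can require reduction to see roasted peanut Ara h 2 despite binding the non-reduced recombinant. This is only one antibody, and others need their disulfides intact, so let your malt protein decide.

Split both preparations into SDS sample buffer with either 75 mM final DTT or none. Give them 10 minutes at 95 °C, then run 2 µg per lane on three gels suited to small proteins, spacing the two treatments apart. Use Coomassie on the first. Blot the others, probing one with the monoclonal and one with the antiserum.

Adopt the treatment in which the monoclonal finds the malt band at the expected size, even if the other gives nothing. An empty lane that is positive by stain and antiserum points toward an epitope problem. Avoid judging malt against recombinant quantities from monoclonal signal.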